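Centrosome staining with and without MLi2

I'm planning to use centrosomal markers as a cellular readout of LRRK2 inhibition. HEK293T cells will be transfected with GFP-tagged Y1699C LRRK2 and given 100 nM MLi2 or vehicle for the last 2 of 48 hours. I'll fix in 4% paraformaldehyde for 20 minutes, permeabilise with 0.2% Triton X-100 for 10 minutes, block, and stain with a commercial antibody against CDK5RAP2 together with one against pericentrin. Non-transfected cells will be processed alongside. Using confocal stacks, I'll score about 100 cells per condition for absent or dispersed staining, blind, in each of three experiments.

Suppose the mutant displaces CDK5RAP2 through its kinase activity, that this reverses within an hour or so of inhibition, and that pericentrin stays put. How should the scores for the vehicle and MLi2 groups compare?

With vehicle, the mutant kinase remains active, so CDK5RAP2 will be displaced in a proportion of GFP-positive cells. MLi2 at 100 nM is well above the concentration needed to inhibit LRRK2 in cells and acts quickly. If the protein returns within about an hour, a 2-hour treatment leaves enough time for most of the recovery.

Could relying on one antibody mislead you? An epitope masked by fixation would affect both groups, which are processed identically. To create a difference, masking would have to depend on LRRK2 activity, and in the case you describe the protein really does leave and return. Cross-reaction with a stationary centrosomal protein could hide that movement, but only if it supplied much of the signal, and nothing here suggests that. CDK5RAP2 is concentrated at centrosomes and routinely stained there, and your non-transfected cells show its normal appearance under this fixation. The antibody gives no reason to change the prediction.

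Pericentrin will mark the centrosome in both groups, letting you locate it in each stack and judge CDK5RAP2 at that spot. About 100 GFP-positive cells per condition, scored blind in three experiments, should resolve a substantial shift.

The vehicle group should therefore have a clearly higher percentage of cells with absent or dispersed CDK5RAP2. MLi2 should bring that score down to, or near, the non-transfected level, while pericentrin scores stay low and similar in both groups.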